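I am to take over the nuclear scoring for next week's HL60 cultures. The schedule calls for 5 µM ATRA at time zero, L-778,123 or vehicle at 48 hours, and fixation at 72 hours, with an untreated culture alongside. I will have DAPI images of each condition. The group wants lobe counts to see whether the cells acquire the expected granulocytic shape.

Can I take lobe counts at face value with this compound present? The case to watch for is exposure during the first 24 hours of ATRA. L-778,123 then disrupts an early remodeling step, and HL60 nuclei stay unlobulated even though granulocytic transcription is induced. They remain that way after the drug is removed.

Our schedule adds it at 48 hours, a full day after that window closes. Addition after Day 1 has no significant effect on lobulation, so ordinary scoring will do, and this question needs no extra cultures.

I will have the image files coded so that I count blind, fix my definition of a lobe before starting, and exclude mitotic and apoptotic cells. For each replicate I will record the mean lobe number and the fraction of segmented nuclei. I expect about three lobes in the ATRA plus vehicle cells and much the same with the late drug.

I will compare both with the untreated culture and report the counts as the usual measure of nuclear segmentation.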